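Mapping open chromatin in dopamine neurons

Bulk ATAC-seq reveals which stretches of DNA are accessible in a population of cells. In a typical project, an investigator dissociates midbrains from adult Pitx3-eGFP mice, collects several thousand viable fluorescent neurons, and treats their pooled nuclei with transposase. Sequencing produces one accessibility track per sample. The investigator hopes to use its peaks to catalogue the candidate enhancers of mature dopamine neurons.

Select cells with a Dat-Cre-driven red reporter as well as GFP, and compare per-cell TH and Slc6a3 (Dat) staining between the sorted sample and age-matched sections spanning the midline. GFP alone admits Dat-low neurons, only about half of them dopaminergic. Dissociation and sorting can turn this tenth of the labelled population into a majority, so peaks from non-dopaminergic cells would be credited to dopamine neurons. The magnitude rests on sparse evidence, which makes local counts essential. Describe the resulting map as covering classical dopamine neurons, since double selection omits Th-positive, Dat-low subtypes.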